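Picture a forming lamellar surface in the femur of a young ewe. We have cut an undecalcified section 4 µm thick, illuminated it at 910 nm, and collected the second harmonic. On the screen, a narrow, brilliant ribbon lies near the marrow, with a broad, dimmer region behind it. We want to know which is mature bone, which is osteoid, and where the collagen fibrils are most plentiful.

You may want to vote for the ribbon as bone, but expect it to be deep osteoid, unmineralized and poor in fibrils. Its collagen molecules seem already aligned well enough to produce a signal. The dimmer bone holds far more fibrils, and its mineral may be attenuating the light. That explanation is unproven and the observations are few, so check your specimen. Take this very section, image its mineral with backscattered electrons, and line up the osteocyte lacunae in both pictures. Let the mineral tell you where the bone ends.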